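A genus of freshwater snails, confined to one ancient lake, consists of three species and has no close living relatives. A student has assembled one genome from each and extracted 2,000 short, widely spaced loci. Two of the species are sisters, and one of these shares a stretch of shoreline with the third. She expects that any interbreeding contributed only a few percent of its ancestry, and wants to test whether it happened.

The ordinary three-species analysis in bpp suits this problem. Weak introgression inferred from one sequence per species needs special care when the triplet has been cut from a larger group. A decisive result can then appear or vanish as relatives are added and their gene flow is modelled, so one must compare species sets and models, including a run with every species.

Here the genus has only three members. Nothing has been dropped, and the triplet already is the all-species run.

Fix the tree and fit introgression between the shoreline neighbours in both directions, allowing also for exchange between the sisters. Set `thetamodel = linked-msci` to hold population size constant across each event, and give each introgression probability φ a uniform prior. Check that independent chains agree. For each direction, calculate the Bayes factor B ≈ Prior(φ<ε)/Posterior(φ<ε) with ε = 0.01, and check it with ε = 0.001. A value above 100 supports the event, a value of 0.01 or less rejects it, and anything between is inconclusive. Report φ, its interval and B as usual.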